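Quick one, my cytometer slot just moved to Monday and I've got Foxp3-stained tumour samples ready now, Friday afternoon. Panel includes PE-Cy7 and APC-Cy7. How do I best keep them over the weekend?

Wash them out of perm buffer, resuspend in about 200 µL of FACS buffer (PBS with 2% FBS and 2 mM EDTA), and keep them sealed and wrapped in foil at 4°C. They're already fixed from the Foxp3 protocol, so they should be fine on Monday.

Don't leave them in fixative or let them freeze against the back of the fridge. Prolonged fixation, light and warmth all degrade PE-Cy7 and APC-Cy7, giving false signal in PE and APC. If your facility requires a post-stain fix, use 1% methanol-free formaldehyde for 10 to 15 minutes on ice, then wash twice. A commercial stabilising fixative designed for tandems is also an option there.

Make your single-stain controls today with the same antibody vials and fix/perm treatment, and store them alongside the samples, so that compensation reflects any weekend drift. Keep your unstained and FMO controls with them too.

On Monday, resuspend in fresh buffer and filter just before running, as tumour samples clump on standing. Run the two tandem controls first and calculate new compensation rather than reusing an old matrix. If spillover into PE or APC has risen noticeably, be cautious about dim populations in those channels.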